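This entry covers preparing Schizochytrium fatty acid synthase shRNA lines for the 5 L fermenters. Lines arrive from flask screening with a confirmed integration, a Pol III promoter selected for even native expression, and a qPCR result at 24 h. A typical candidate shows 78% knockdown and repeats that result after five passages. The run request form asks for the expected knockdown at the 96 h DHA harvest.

Most people would copy the screening value onto the form. That usually promises too much, because silencing declines within a run even with these promoters. Passage checks miss this because they compare equally old cultures.

1. Look up whether the line has an added RNA-dependent RNA polymerase (RdRP). The host lacks this amplifier of silencing, which may explain the decline. Lines carrying one need their own time course.
2. For other lines, enter K(96) ≈ K(24) − 0.20, where K is fractional knockdown. The deduction mirrors the roughly 20% that an RdRP recovers. Treating that gain as relative gives K(24)/1.2, which keeps weak values positive. Our typical candidate becomes 58–65%.
3. Mark the entry "estimated" and consider losses of 5–35 points. This range is a judgement, needed because the deduction is indirect.
4. If approval would change within that range, first assay three independent transformants against the parent at 24, 60 and 96 h. Some constructs lose little.
5. Where repression must last, run the construct with and without an RdRP to see whether it helps.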